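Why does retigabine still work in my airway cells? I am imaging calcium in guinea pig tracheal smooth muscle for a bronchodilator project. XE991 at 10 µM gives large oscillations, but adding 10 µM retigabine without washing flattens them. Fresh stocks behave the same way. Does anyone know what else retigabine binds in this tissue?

It may still be binding Kv7. That XE991 dose leaves about half of Kv7.5-containing current available, and retigabine can amplify it beyond the original level, whereas Kv7.4 scarcely recovers. Big oscillations do not prove full block. Find your dominant subunit by qPCR, then patch in vehicle, XE991 and both drugs. Multiply the surviving fraction by retigabine's fold enhancement: a value near one or higher predicts reversal through Kv7. Labs disagree on this, so test your own preparation. Look elsewhere if the effect persists once you have confirmed almost complete inhibition.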